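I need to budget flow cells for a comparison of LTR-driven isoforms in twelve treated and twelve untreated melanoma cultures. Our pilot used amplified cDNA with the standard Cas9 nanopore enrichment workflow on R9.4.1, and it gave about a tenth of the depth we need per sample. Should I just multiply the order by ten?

Repeat the pilot before budgeting. Adapters probably attached to the many 3′ hydroxyls that survive phosphatase treatment, so check whether adapter filled over half your available pores.

Begin the repeat by blocking 2 µg of cDNA with 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂ (50 µL transferase buffer, 37 °C, two hours). Inactivate (75 °C, 20 minutes), bead-purify, dephosphorylate and cut. Digest Cas9 with thermolabile protease and inactivate that before tailing.

Output could rise tenfold or more, but the evidence is narrow, so order according to your new yield.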